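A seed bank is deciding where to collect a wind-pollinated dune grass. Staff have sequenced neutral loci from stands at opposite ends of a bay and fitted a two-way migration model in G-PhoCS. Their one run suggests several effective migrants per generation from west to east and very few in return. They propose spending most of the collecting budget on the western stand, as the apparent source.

**1. What would accepting this result get wrong?**

It would name a source that the analysis has not established. Once either direction passes about one migrant per generation, reruns can change both rates and swap their ranking. The stands are probably so thoroughly mixed that little directional information survives. Even the low return rate is suspect.

**2. What should the staff do next?**

They should obtain at least three runs with distinct seeds, keep them separate, and calculate Nm = M × θ / 4 from the mutation-scaled migration rate and recipient size. Because the cutoff is rough and thinly tested, they should also simulate their stands' sizes, divergence and sampling under one-way and balanced flow, at Nm from 0.01 to 10. Replicate fits with unchanged settings will reveal whether known directions are recovered or false ones appear.

**3. What can the collecting plan say?**

Unless reruns and simulations both support a source, it should describe high gene flow of undetermined direction and list each run. Near-zero FST would corroborate extensive mixing, but would not favour either stand.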